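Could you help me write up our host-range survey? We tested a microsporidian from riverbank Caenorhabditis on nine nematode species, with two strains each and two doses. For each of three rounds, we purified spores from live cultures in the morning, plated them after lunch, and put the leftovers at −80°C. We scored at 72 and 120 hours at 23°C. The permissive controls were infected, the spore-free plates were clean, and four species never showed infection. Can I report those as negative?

The usual practice is to accept negatives once a permissive control passes, which can mislead when spores have been frozen, since they may still infect that control yet fail in a marginal host. Your spores went onto the plates on purification day, and only the leftovers were frozen, so that concern does not apply.

Go ahead without repeating anything. Report the four species as "no infection detected under these conditions," stating strains, doses, scoring times and spore age. Give each count with its 95% upper bound, about 3/n for n animals examined.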